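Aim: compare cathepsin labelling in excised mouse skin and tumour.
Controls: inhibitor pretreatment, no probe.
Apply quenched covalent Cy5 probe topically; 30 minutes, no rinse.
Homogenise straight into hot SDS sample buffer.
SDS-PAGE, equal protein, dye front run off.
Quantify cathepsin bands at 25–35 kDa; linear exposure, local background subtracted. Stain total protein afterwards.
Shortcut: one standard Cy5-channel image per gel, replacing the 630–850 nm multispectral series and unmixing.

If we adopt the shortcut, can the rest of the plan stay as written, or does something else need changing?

Multispectral unmixing is useful in intact skin and tumour, where probe emission and tissue autofluorescence occupy the same pixels and the background differs between tissues. Here the measurement comes after denaturation and electrophoresis. Most small fluorescent molecules leave with the dye front, structural material largely stays out of the relevant region, and ordinary proteins at 25–35 kDa emit very little in the Cy5 channel. With only one fluorophore applied, there is little left to unmix.

Skipping the rinse carries unreacted probe into the homogenate, but hot SDS rapidly inactivates the cathepsins, limiting any labelling after lysis. Free probe is quenched and much smaller than the enzymes, so it should migrate well ahead of them, while the covalently attached label stays with its target. Any diffuse residual signal is handled by local background subtraction.

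A discrete endogenous fluorescent band would escape that subtraction, but it would appear in the no-probe lanes. Likewise, inhibitor pretreatment already shows whether the labelled bands depend on enzyme activity, something unmixing could not establish because specific and nonspecific Cy5 have essentially the same spectrum. A total protein stain such as Coomassie could fluoresce in the far red, but staining follows imaging, so it cannot contaminate the measurement. Saturation is covered by the linear exposure, and equal loading with the subsequent stain supports comparison between lanes. Differences in topical penetration may contribute to labelling in the two tissues, but they would do so equally with either imaging method.

Adopt the single Cy5 image per gel and keep the rest of the plan as written.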